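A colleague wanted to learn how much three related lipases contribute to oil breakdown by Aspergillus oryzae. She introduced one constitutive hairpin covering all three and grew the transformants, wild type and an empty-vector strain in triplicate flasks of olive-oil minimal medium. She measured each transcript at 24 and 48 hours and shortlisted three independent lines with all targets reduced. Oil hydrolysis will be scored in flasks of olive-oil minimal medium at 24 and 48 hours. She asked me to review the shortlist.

Go ahead with the three lines she chose. Screening a multi-gene hairpin becomes unreliable when knockdown is measured in one environment and the phenotype in another, as when lines picked in broth are tested in a living plant. Targets can then escape or even surpass wild-type expression. Her screen used the medium and sampling times of the hydrolysis assay, so it already describes the relevant condition. A further screen elsewhere would add nothing to this decision.

The ordinary calculation applies. For each lipase, she should subtract the mean reference Cq from the target Cq, subtract the wild-type value for the same hour, and report 2^(−ΔΔCq), provided amplification is close to 100% efficient.

She can now run the hydrolysis assay with both controls, saving some mycelium to confirm expression and recording biomass so that poor growth is not mistaken for an enzyme effect. Total lipase activity is worth measuring too, since it may fall less than the transcripts do. If the independent lines agree, she can draw her conclusion for this medium.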